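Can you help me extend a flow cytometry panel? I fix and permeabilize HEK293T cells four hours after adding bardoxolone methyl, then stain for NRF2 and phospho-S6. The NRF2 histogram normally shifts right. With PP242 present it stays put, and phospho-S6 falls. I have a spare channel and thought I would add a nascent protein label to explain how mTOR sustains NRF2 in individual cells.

Spend that channel on phospho-4E-BP1, and add tubes with Torin1. Both changes you see come from one compound, which could cause them through separate targets. A nascent protein label would inherit the same ambiguity. Although NRF2's fast turnover makes your idea appealing, HEK293T cells can lose induction with PP242 and keep it with Torin1, rapamycin or nutrient withdrawal, and changing the detector does not remove that concern.

First find PP242 and Torin1 doses that depress phospho-4E-BP1 equally, trying Torin1 at 250 nM initially, and confirm matching phospho-S6K loss by blot. Then stain a single batch covering those doses, vehicle, 20–100 nM rapamycin, and serum and amino acid starvation, all with and without bardoxolone methyl.

Gate on intact single cells. For every pretreatment, take median NRF2 fluorescence with activator minus the median without, and compare that shift with vehicle's across separate cultures.

A shift lost only under PP242 probably reflects a target other than mTOR. Loss under both active-site inhibitors justifies a genetic test. The existing evidence is slim, blot-based and mixed between labs, so let your own tubes settle it.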